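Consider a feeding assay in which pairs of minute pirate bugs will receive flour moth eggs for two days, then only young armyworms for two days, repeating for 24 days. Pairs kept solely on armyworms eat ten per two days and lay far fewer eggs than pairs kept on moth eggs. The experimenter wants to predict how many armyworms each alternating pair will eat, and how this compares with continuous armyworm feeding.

Bugs coming off rich food eat little inferior prey during a short gap, even with nothing else available. The baseline of ten describes chronically underfed animals. Estimate consumption per armyworm period as r × B, where B is that baseline and r starts near 0.3. This gives three larvae per period, or 18 across six periods, against 120 under continuous feeding. Intake is therefore about 15%, although the schedule suggests 50%. Because r comes from one predator and food combination, offer surplus larvae and check it by counting survivors over several cycles.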